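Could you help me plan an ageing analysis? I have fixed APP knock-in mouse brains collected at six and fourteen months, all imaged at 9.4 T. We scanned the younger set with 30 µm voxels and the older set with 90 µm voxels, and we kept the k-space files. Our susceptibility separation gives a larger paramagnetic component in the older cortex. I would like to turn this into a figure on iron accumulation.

Match the resolutions before drawing that figure. With DECOMPOSE-QSM, larger voxels can by themselves push cortical paramagnetic susceptibility up while pulling diamagnetic magnitude down. You cannot assume that cancellation shrinks both and makes your increase conservative.

Keep the central third of the younger brains' k-space along each axis, preserving the field of view. Redo unwrapping, background removal, per-echo inversion and decomposition, since averaging finished maps misses reconstruction bias. Then compare ages at 90 µm.

No universal correction is established, so let your younger brains' paired reconstructions show how much apparent iron comes from voxel size.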